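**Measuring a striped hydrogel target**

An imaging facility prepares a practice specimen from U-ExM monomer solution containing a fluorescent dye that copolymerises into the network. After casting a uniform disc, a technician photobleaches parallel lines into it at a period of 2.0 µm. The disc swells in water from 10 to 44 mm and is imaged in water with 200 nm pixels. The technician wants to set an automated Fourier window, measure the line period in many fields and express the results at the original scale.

The expected period is the written period multiplied by the gel factor, and a narrow window around it is appropriate.

That calculation can fail for biological structures embedded in a gel, which probably swell according to their own composition. The *Trypanosoma brucei* microtubule corset, for instance, has an expanded period near 300 nm, about six times its native spacing, when gel, cell length and round axonemes point to roughly 4.7. Such arrays need a broad search before any window is fixed. Here, however, the lines are marked in the polymer itself. The material carrying the pattern is the same material whose diameter was measured, so the gel factor applies directly.

1. Divide the final diameter by the initial diameter. The factor is 44/10 = 4.4.
2. Multiply by the written period to obtain 2.0 × 4.4 = 8.8 µm, equivalent to about 0.114 cycles/µm.
3. Set a window that allows for ordinary measurement error. A margin of 10% gives approximately 7.9–9.7 µm.
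4. Mount the gel flat without stretching it, and keep it wet. Choose fields away from damaged edges, each about 200 µm wide so that it contains more than twenty repeats.
5. Average the planes in which the lines are sharp, subtract the mean intensity and compute the two-dimensional Fourier transform.
6. Locate the peak within the window, perpendicular to the lines, and calculate period = 1/frequency.
7. Divide each period by 4.4 to return to the original scale. Report the mean and variation across fields, together with the gel factor.

The diameter should always be measured in the medium used for imaging. Concentrated sucrose, for example, shrinks gels by about a tenth. This disc was both swollen and imaged in water, so the factor of 4.4 needs no adjustment.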